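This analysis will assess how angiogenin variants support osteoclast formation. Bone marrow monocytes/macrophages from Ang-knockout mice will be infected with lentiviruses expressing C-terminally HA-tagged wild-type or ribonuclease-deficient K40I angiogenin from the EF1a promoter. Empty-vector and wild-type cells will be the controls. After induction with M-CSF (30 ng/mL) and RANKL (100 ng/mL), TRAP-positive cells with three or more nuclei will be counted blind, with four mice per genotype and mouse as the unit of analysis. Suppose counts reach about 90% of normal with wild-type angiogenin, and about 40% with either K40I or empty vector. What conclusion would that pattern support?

The obvious reading is that angiogenin needs its ribonuclease activity to support osteoclast formation. K40I would also resemble empty vector if hardly any mutant protein were made. However, rescue to 90% shows that this vector, promoter and tag deliver functional protein in these cells. K40I replaces one catalytic lysine and is expected to leave the fold largely intact, so selective loss of expression is unlikely with comparably titred virus, and the HA tag makes this easy to confirm. Provided the pattern is consistent across mice, the reading holds: angiogenin's contribution to osteoclast formation depends on its ribonuclease activity, while about 40% of normal formation proceeds without it.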